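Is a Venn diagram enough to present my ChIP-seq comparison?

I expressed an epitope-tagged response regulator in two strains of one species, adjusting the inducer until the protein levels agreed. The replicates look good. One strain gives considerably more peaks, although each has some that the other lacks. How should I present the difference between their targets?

Hold off on the diagram. Equally abundant regulators can differ roughly fivefold in phosphorylation, and either list may be incomplete. Less phosphorylation can even mean weaker promoter binding but more peaks overall, so totals don't measure activity.

Repeat both strains at low and fourfold higher induction, quantifying phosphorylation by Phos-tag in cold, unboiled extracts. Keep thresholds fixed, accepting either dose in each strain as evidence of sharing. Then compare enrichment locus by locus against phosphorylation, splitting promoters from non-promoters. Reports conflict, so verify your regulator's behavior in a kinase knockout of the more phosphorylated strain.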